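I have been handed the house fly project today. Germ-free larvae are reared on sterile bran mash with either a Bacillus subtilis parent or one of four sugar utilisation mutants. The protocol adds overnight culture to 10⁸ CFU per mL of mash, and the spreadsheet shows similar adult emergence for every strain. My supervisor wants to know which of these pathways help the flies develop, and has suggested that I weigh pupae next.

That many broth-grown cells could feed the larvae whatever genes they lack, and weighing pupae would not remove that help. I will first rerun parent and mutants, washed, at 10³ and 10⁸ CFU/mL, using the lowest reliable dose if the parent struggles. Starting small forces the bacteria to grow on the bran. I also need viable counts from mash and larvae, because fewer adults point to metabolism only if the mutant multiplies and colonises normally. I am borrowing from limited mosquito evidence, so I will look for a low-dose deficit that disappears at the high dose.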